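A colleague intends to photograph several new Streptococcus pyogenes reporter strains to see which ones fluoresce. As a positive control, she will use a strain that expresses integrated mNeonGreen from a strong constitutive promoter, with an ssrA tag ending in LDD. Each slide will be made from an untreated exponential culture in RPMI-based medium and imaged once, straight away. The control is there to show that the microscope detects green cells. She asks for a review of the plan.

The control suits its purpose. An LDD strain causes trouble when it is expected to hold a constant signal after protein synthesis has stopped. In the S. pyogenes strain where this is known, cultures lose about half their fluorescence within three hours of a translation block. Using such a strain as the baseline in a shutdown experiment would distort the comparison, and untagged mNeonGreen would be needed.

Her cells, however, come straight from growing, untreated cultures and are photographed once. They are making reporter right up to sampling, and under those conditions LDD cells are readily visible and only slightly less bright than untagged cells. She is also calculating nothing from the control's persistence. It only has to be green when she looks at it.

There is consequently no reason to rebuild the strain or add a decay experiment. The ordinary precautions of matching exposure settings and including a nonfluorescent strain to show background are enough. She should keep the LDD positive control and go ahead with the imaging.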